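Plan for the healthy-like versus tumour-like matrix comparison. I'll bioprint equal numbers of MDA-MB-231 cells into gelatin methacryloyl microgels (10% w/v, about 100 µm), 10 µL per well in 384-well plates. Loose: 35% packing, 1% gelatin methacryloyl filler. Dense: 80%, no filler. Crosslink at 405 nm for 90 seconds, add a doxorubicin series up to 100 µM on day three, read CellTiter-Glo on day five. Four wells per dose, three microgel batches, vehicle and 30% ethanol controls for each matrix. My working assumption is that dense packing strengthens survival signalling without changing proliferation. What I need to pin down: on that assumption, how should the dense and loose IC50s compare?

Let's first check whether dense packing could keep the drug out. Ten microlitres over roughly 10 mm² gives us a layer about 1 mm deep. With a diffusion coefficient of roughly 200 µm²/s, doxorubicin crosses a microgel in under a minute and the layer in an hour or two, against 48 hours of exposure. Binding would have to slow it more than tenfold to matter much. We have only about twice the polymer in the dense matrix, 8% versus 4%, and its pores are unfilled, so a large exposure gap is unlikely.

Could the drug run out instead? Assuming 50 µL at 1 µM, we have 50 pmol. A few thousand cells might take up roughly 10 pmol, but equal seeding and proliferation make that loss similar in both matrices. The extra 0.4 mg of gelatin would have to halve the free drug to mimic a twofold shift, which is a lot to ask of a weak binder.

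On your assumption, then, we expect a higher IC50 in the dense matrix, with each curve normalized to its own controls. Similar exposure and division give similar damage, while stronger survival signalling leaves more ATP-containing cells on day five. The assumption gives us the direction of the shift, but not its size.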